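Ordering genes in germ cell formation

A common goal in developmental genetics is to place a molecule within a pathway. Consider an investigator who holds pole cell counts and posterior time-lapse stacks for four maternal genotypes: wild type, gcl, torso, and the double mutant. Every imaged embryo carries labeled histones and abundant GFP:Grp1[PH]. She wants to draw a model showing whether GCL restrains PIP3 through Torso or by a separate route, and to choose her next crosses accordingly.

Base the model on membrane-to-cytoplasm ratios from single buds at matched mitotic times. Overall polar fluorescence can survive and broaden after Torso is removed, conceivably because excess sensor binds other lipids. A bright double mutant could thus suggest a Torso-independent branch that does not exist.

For each segmented bud, take the shell between dilated and eroded outlines, keeping pixels above 105% of mean perinuclear cytoplasm. Divide its raw mean by that of the eroded interior, omitting the nucleus. Plot embryo averages across the 300 seconds ending at cycle 10 metaphase. Designate metaphase in advance for Mann–Whitney tests of Torso loss. An earlier frame can reveal the gcl increase while missing the torso decrease, since GCL leaves normal buds little Torso to lose. Use true wild type as the reference, because gcl heterozygotes read high.

A double mutant that falls to the torso level supports action through Torso. Draw that arrow provisionally, as these ratios are relative and lightly validated. Analyze a general membrane marker identically, since a parallel change would point to membrane geometry.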